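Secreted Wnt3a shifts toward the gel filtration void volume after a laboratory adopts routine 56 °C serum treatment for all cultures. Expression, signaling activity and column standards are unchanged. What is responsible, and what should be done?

The likeliest cause is the heat-treated serum. Lipidated Wnt3a relies on the serum carrier afamin, and heating at 56 °C appears to damage it, leaving less of the small Wnt3a-afamin complex and mostly large Wnt assemblies. These are common even with unheated serum and appear to remain active, which fits your unchanged signaling.

- Return to unheated serum for Wnt production if you need the afamin-bound form. Confirm by comparing peak areas from parallel harvests made with heated and unheated portions of one lot. If only activity matters, the current medium should do.
- Blot the fractions for Wnt3a and afamin, expecting less Wnt3a to elute with afamin. Afamin moving into the void suggests carrier aggregation, whereas Wnt moving alone suggests self-association or another partner.
- If heating is mandatory, add purified afamin during conditioning, or try coexpressing it. Limit heating to 30 minutes at a verified 56 °C, cool promptly and filter, but don't expect that alone to prevent the shift.

Avoid pooling size or diffusion data from before and after the change.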